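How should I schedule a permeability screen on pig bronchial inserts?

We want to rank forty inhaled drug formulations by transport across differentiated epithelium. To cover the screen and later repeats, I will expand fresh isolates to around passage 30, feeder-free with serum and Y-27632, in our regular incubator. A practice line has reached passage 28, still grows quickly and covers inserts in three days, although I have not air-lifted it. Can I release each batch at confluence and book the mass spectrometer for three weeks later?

Releasing batches on growth and confluence is common, but it passes cells that may leave you no barrier to assay. Pig airway cells expanded that long in ambient oxygen cover the membrane normally, then almost always detach within roughly a fortnight of air-lift. Your transport numbers would mostly reflect bare filter, and lowering oxygen after the lift would not save them.

Build the schedule around expanding the new isolates at 2% O₂ and 5% CO₂ from their first day, with 10 µM Y-27632, banking as you go. Seed at 200,000 cells/cm² and lift once confluent. Then use ambient oxygen and leave the inhibitor in, because withdrawing it tends to open gaps.

Before booking the instrument, run each donor at the screening passage for at least three weeks, with and without inhibitor. Calculate (sample ohms − blank ohms) × membrane area. Good cultures can stay above 1,000 Ω·cm², while failing ones approach baseline by day 14. Stain for cilia and mucins too. This approach has had little replication and late passages vary, so let that pilot decide release.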